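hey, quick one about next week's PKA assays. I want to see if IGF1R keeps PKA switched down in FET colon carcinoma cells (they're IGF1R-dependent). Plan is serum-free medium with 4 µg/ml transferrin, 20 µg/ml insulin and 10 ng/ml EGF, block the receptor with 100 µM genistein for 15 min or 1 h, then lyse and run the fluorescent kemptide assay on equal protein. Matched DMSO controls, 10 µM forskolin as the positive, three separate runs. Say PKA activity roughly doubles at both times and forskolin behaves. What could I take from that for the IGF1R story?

You could say that genistein raises PKA activity in FET cells, but you couldn't say that IGF1R had been holding it down.

The trouble is the inhibitor. At 100 µM, genistein hits many tyrosine kinases and isn't a dependable IGF1R blocker. Its targets include EGFR, which you're stimulating with the EGF in your medium. It also inhibits cAMP phosphodiesterases in this concentration range, which can raise cAMP and activate PKA within minutes. A doubling at 15 minutes and 1 hour could therefore happen with no involvement of IGF1R at all. DMSO controls for the solvent and forskolin shows that the assay responds, but neither separates those explanations. Nor does the cells' dependence on IGF1R for growth.

For next week, I'd swap in OSI-906 at about 1 µM and keep your time points, controls and three runs. Blot parallel lysates for phospho-IGF1R and phospho-Akt to confirm the block. Your insulin, at roughly 3.5 µM, is enough to stimulate IGF1R, so there should be a signal to lose.

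Off-target kinase effects are a much smaller worry with OSI-906, although it does also block the insulin receptor, so use IGF1R knockdown or a selective blocking antibody to settle which receptor is responsible. If PKA rises with both OSI-906 and the receptor-specific approach, you'll have good evidence that IGF1R restrains it.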